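Two peaks in a fluorescence histogram can represent two orientations of a bound protein pair. A dye that destabilises one orientation can combine with a weak mutation to erase its peak. The mutation looks like a total block, though without dye that orientation may remain the commoner one.

Tau protein offers another case. With a bulky enzyme on its N-terminus, it can fail to attach to cells, probably because a nearby binding region is screened off. Both labels sit at seemingly harmless ends, and both hide a real interaction.

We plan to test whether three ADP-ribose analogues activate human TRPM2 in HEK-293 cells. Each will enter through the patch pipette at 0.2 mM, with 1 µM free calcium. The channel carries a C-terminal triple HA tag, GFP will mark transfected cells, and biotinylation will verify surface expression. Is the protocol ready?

Only a labelled form will be examined, so any contact that its label obstructs will seem naturally weak or absent.

| Part | Protein pair | Tau | TRPM2 |
|---|---|---|---|
| Label | Dye | Enzyme | HA repeats |
| What survives | Overall binding | Known binding repeats | Surface delivery |
| What suffers | One orientation | Cell attachment | Gating |
| Wrongly blamed | Mutation | Cells | Analogues |

Triple HA strongly depresses currents even at 0.6 mM ADP-ribose and virtually silences the H2O2 response, probably by interfering with the terminal NUDT9H domain. Real activators could therefore be scored as inactive.

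Change the construct before starting. Use mutagenesis to place a stop codon immediately after the first HA copy, which largely restores function, and confirm that the other repeats lie beyond it. Compare current densities with untagged and mock cells at 0.2 and 0.6 mM ADP-ribose, holding calcium constant. Begin testing analogues once the single-copy channel gives robust currents at the lower dose.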